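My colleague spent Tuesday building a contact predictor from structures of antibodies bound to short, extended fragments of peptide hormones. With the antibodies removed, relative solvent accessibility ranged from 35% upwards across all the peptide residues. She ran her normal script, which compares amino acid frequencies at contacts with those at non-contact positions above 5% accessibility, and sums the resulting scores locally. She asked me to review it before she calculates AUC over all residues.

Using only exposed residues as background is routine, and its flaw appears with folded antigens judged over every residue. It discards surface-versus-core composition, which an added exposure term cannot wholly replace.

These peptides, however, have no core. Every residue is at least 35% accessible, so her cutoff removes nothing, and the filtered and unfiltered tables are identical. She should keep the script, calculate log[p_contact(a)/p_noncontact(a)] with pseudocounts in each training fold, and evaluate the summed scores on held-out peptide families as planned.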